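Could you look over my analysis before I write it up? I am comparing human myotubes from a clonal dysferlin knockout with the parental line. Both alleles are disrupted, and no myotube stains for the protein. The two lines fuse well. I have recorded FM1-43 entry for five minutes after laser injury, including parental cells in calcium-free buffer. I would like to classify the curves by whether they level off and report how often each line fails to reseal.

Your cells are a clonal null, so there is no residual dysferlin to vary from one myotube to the next. That removes the likely source of trouble in partial knockdowns, and your standard dye analysis is appropriate.

With incomplete shRNA depletion, something like half the wounded cells can give curves that defy classification. In that setting, you would locate each cell on a gridded dish and count those gone after an hour. With an annexin target, you might also need to introduce the shRNA after differentiation starts to preserve fusion. Your lines fuse and your depletion is complete, so go ahead as follows.

1. Confirm that the main comparison used 2 mM calcium and identical wounds, about one square micrometer in area, at a power that most parental cells tolerate.
2. Measure fluorescence in a consistently placed region, subtract background, and plot every cell. Frames taken one to two seconds apart are sufficient.
3. Inspect the controls. Parental cells in calcium should flatten at roughly 80 seconds, while those without calcium should keep brightening. Fix your boundaries from these two sets before opening the knockout data.
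4. Score a low plateau as resealing and a large sustained rise as failure. List any curve that fits neither as undetermined.
5. Divide failures by all wounded cells for each line in each experiment. Aim for about 100 cells per line across five independent differentiations, and treat the differentiations as your replicates.
6. Restore dysferlin or test a second clone to rule out a peculiarity of this clone.

Reports on how cleanly these curves separate are mixed, so check yours by overlaying them on the two control sets. Provided they sort clearly, the dye kinetics are enough to support your comparison.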